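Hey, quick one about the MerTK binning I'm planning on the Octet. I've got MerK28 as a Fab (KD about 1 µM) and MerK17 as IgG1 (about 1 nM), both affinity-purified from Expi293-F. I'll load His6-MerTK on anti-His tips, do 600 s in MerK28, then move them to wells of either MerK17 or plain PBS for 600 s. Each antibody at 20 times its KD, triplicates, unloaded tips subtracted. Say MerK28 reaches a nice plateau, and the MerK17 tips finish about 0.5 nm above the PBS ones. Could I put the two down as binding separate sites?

Sequential binning only works if the first antibody stays on its site while the second is offered. At 20 times KD, MerK28 will occupy about 95% of the MerTK, but it starts leaving as soon as the tips enter a well without it. For a monovalent 1 µM Fab with a typical on-rate of 10⁴ to 10⁶ per molar per second, the half-life is roughly a second to a minute. It will be gone early in your 600 s second step.

So no, you couldn't call them separate sites. The PBS tips will fall back to the MerTK baseline, and MerK17 will bind the vacated antigen, which could give that 0.5 nm gap even with identical epitopes.

Reverse the order: saturate with MerK17, then move into 20 µM MerK28 with MerK17 still present. Compare against tips kept in MerK17 alone and tips given the Fab without any blocker. A near-normal Fab increment would support separate sites, while its loss would mean they compete.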